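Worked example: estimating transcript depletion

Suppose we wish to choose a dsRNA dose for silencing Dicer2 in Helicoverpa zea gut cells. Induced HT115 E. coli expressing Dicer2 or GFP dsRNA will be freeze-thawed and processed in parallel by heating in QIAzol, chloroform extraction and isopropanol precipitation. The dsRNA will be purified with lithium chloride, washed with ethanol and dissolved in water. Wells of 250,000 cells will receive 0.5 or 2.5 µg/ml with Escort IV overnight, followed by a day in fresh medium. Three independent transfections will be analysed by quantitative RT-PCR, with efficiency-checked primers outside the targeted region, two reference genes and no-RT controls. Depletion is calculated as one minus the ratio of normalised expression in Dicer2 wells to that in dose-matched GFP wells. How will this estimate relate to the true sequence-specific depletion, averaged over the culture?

Dicer2 is an unusual target because it belongs to the silencing machinery, and long dsRNA of any sequence can raise its expression in insects. Against untreated cells, that induction could conceal some knockdown. Here the reference wells receive the same dose of GFP dsRNA, prepared in parallel, so induction, transfection stress and responses to bacterial carryover should be shared and largely cancel in the ratio. Losing Dicer2 protein might limit further silencing, but that would change the real depletion, which the assay would still report.

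Primers outside the targeted region avoid counting the input dsRNA as transcript, while the efficiency checks, reference genes and no-RT controls support the quantification. Cells that take up no dsRNA properly belong in a culture-wide average.

The estimate should therefore match the true sequence-specific depletion at harvest, within the scatter of the three transfections. A ratio of 0.30, for example, means about 70% depletion. We can compare the doses directly and choose 0.5 µg/ml if it performs as well as 2.5 µg/ml.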